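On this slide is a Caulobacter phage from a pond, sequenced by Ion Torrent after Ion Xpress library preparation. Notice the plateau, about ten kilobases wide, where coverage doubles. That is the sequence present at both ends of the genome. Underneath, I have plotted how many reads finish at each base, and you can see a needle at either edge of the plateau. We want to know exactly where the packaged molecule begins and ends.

Those two plots share one library. If it lacks the outermost DNA, both mislead you together, however often you repeat the preparation. One needle may be exact while the other sits some 75 bases inside. Evidence for that distance is slim, so measure each end yourself.

Prime inside the repeat, 150–250 bases from each needle, and Sanger-sequence outward on virion DNA. Watch for an untemplated A as the signal halves. The preceding base is your terminus. Until you have both traces, call the positions approximate and the repeat length a likely minimum.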